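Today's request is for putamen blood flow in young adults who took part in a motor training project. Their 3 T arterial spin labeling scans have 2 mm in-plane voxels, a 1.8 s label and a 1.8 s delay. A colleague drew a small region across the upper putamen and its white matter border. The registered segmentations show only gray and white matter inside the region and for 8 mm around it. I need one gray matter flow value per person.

I'll run the ordinary two-tissue regression, since mixing with white matter is what would distort this measurement. White matter has lower perfusion, so a plain regional average would understate flow in the putamen. Around each voxel, I'll take a 5×5 in-plane kernel and find the least-squares solution to ΔM = pGM·mGM + pWM·mWM, where each p is a tissue fraction and each m is that tissue's pure difference signal.

Would I need a third column for cerebrospinal fluid? That matters when kernels reach sulci or ventricles, as they do for cortex and choroid plexus, because label in the fluid then gets counted as gray matter signal. Here my kernels extend 5 mm from center to edge and about 7 mm to the corners, and there is nothing but gray and white matter out to 8 mm. A fluid column would contain only zeros and leave nothing to estimate.

Two columns are therefore right for this region. I'll convert mGM to flow with the usual single-delay equation and each person's calibration image, average within the outline, and send back the table.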